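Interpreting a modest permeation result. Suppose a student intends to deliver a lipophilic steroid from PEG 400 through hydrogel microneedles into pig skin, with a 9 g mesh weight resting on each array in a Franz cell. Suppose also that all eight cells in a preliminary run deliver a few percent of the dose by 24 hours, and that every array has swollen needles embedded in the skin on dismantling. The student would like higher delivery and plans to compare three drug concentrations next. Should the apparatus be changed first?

Start with the position of the needles at the end of the run, because this shows whether the restraint did its job. Here they are embedded in every cell, so the weight is adequate and the apparatus can stay as it is.

A light, loose weight does deserve attention when liquid sits above an array. Under PEG 400, some arrays can end up displaced and unswollen, perhaps having worked free before swelling. Since the solvent neither swells the hydrogel nor carries much drug through skin by itself, the result is a mixture of good cells and cells that deliver virtually nothing. That pattern would justify trying a rigid, open grid clamped over a thin spacer alongside the weight.

The student's case has neither loose arrays nor zeros. All eight cells deliver, and the modest amount is a valid measurement of this formulation with these needles. A grid serves to keep arrays in place, and there is no reason to expect more drug from arrays that already stay there.

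The work should proceed as follows.

1. Keep the same weight, skin preparation and insertion procedure, so that concentration is the only planned difference.
2. Run replicate cells at each concentration with the same donor volume and sampling times.
3. Calculate cumulative delivery from the receptor concentration and volume, adding back the drug removed in earlier samples.
4. Inspect each array on dismantling and record whether its needles are embedded. Position is the deciding observation, particularly if a water-based formulation is ever used, as water swells the hydrogel wherever it lies.
5. Include every cell with an embedded array, however low its result. Should an array come loose, record it separately and do not hold its zero against the drug.

The student should accept all eight preliminary values and begin the concentration comparison with the existing mesh weight.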